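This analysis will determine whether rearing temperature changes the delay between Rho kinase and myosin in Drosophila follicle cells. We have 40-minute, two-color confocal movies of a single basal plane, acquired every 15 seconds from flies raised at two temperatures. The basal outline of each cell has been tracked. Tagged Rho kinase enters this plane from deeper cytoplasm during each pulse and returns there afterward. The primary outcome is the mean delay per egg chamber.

The standard readout is mean intensity within each basal outline, which is blind to protein moving around inside that outline. This matters for myosin phosphatase, which gathers at the myosin patch while its basal total barely changes. Gains cancel losses, so its timing requires a small region on the patch, compared with the whole cell.

Our Rho kinase, however, arrives from outside the imaged plane. Each pulse adds fluorescence to the outline, with no matching loss inside it. We will therefore use whole-cell means.

For each cell, we will extract both channels, correct bleaching, and divide each trace by its mean. The first autocorrelation peak after zero lag will give the period. The delay will be the τ that maximizes corr[myosin(t), kinase(t + τ)], with negative values indicating that the kinase leads. We will also report phase, calculated as 360° × delay / period, in case temperature alters the period. Values will be averaged within each egg chamber and then compared between temperatures.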